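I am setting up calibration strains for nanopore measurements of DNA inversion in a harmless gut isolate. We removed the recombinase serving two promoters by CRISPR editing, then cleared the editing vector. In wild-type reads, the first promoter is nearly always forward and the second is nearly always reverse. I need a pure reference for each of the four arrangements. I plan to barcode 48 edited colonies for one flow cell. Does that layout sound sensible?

Both promoters nearly always point one way in your parent. CRISPR deletion freezes that preference too, so your barcodes would mostly cover identical arrangements. First express the recombinase from a replicating plasmid in one edited clone. Keep selecting until reads show substantial amounts of both directions at each site. Plasmid expression can erase the preference, but the evidence is slim, so passage longer or adjust expression if needed. Then withdraw the antibiotic, identify plasmid-free colonies, and barcode those. Retain references that lack the recombinase gene and remain pure after subculture.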